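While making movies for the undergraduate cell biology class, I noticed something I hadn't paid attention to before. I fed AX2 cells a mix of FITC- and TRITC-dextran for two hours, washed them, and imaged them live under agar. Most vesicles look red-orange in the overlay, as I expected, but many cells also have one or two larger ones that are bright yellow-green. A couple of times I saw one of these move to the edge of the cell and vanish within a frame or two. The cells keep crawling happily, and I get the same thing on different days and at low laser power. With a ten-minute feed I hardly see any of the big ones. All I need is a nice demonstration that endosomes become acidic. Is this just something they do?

Yes, this is normal, and the big yellow-green vesicles are almost certainly post-lysosomes. In Dictyostelium, ingested fluid is acidified within minutes, which quenches FITC while TRITC stays bright, giving your red-orange vesicles. After roughly 45 to 60 minutes, the contents reach larger compartments that have returned to near-neutral pH, so the FITC lights up again. These then fuse with the plasma membrane and expel what is left, which is very likely what you caught when one vanished at the edge. A ten-minute feed is too short for the label to reach them.

For the clearest demonstration, feed for about ten minutes with your usual mixture, wash quickly in phosphate buffer, and image over the next 10 to 20 minutes. Nearly all the labelled vesicles should then be red-orange. Washing out the HL5 well also helps because it fluoresces in the green channel. Keep the exposure and display settings fixed throughout, since autoscaling can disguise the colour change, and include a picture of the dextran mixture in neutral buffer as the starting colour.

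To show that the colour really reflects acidity, add 20 to 40 mM ammonium chloride in buffer at about pH 7.5. The red vesicles should turn yellow-green within a few minutes as they are neutralised. This is easiest with cells attached to a glass-bottomed dish without agar, so that the solution reaches them promptly. A quick look at the separate channels will show the green brightening while the red changes little, and displaying them as green and magenta helps colour-blind students.

I would keep the two-hour movies as well. They show the end of the pathway, and an exocytosis event makes a good puzzle for the class: ask them why the oldest vesicles are green again.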